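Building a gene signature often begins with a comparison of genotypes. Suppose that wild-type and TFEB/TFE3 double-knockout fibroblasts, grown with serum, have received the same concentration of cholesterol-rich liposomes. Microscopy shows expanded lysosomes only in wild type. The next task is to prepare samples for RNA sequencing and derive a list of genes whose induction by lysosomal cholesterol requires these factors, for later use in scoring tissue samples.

Measure uptake before sequencing, and dose each line to reach the same internal cholesterol load. Even well-nourished knockouts may take in less dextran and show no cholesterol gain from liposomes. Genes that stayed quiet because nothing arrived would then contaminate the signature.

Across several concentrations and early times, assay washed cells for total cholesterol per milligram of protein and subtract each line's vehicle value. Sequence cultures whose increases agree, keeping duration constant. Without overlapping increases, dependence after uptake remains undetermined. Reports of the uptake defect conflict, so establish its size locally.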